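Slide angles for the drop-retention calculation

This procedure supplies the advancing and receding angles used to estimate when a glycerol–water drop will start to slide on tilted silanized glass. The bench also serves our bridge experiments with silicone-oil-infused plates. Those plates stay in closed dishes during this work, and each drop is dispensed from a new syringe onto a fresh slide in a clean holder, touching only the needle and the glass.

Dry angles become unreliable when oil reaches the liquid, as happens in a bridge to an infused plate, where the glass's angle range widens and loses its plateaus. Here the drop touches only a new needle and fresh glass. Nearby oil has no effect without contact, so the standard procedure applies.

1. Level the slide and deposit a drop, because tilt would make its two sides unequal.
2. Add liquid slowly until the edge moves outward at a steady angle. Record this as the advancing angle, since it is the limit at the front of a sliding drop.
3. Withdraw liquid slowly until the edge moves inward at a steady angle. Record this as the receding angle, which is the limit at the rear.
4. Repeat on several spots, because coatings vary across a slide. Report the mean and scatter for each angle.
5. Enter these dry angles in the retention calculation, since they describe the same oil-free contact that the tilted drop will have.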